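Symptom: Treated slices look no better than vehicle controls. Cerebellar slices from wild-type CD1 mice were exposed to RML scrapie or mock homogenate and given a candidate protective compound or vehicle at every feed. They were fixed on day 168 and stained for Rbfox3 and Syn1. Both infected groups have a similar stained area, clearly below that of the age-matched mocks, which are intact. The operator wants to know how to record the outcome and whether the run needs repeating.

Analyse the run as it stands and, if the routine checks below pass, record that no protection was detected at this concentration.

Matching treated and vehicle groups are misleading when slices are collected before there is damage to prevent. That happens readily with wild-type tissue and RML, where prion load levels off near week 11 but neuronal loss may take about 20 weeks to emerge, much as in the animal. A harvest at twelve weeks would usually be inconclusive. These slices were fixed on day 168, and the infected controls have lost signal, so the compound had a fair opportunity to act.

1. Check the feeding log for missed doses, and confirm the stock's concentration and storage. A compound that never reached the tissue has not been tested.
2. Verify that all groups were stained together and imaged with the same settings, since unequal processing can hide a difference.
3. Measure Rbfox3 and Syn1 area in confocal projections of the granule layer, blind to treatment. Average three fields for each slice, and treat slices that shared an insert as one replicate.
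4. Subtract the infected vehicle mean from the mock vehicle mean. This gives the amount of damage available for rescue.
5. Subtract the infected vehicle mean from the infected treated mean, and calculate a 95% confidence interval. Divide this difference by the damage from step 4 to express it as a fraction rescued.
6. Compare treated mocks with vehicle mocks, because toxicity from the compound could cancel a benefit.
7. If the interval excludes a benefit worth pursuing, close the experiment as negative for this dose and regimen. If it is too wide to tell, repeat with more inserts on the same schedule.

There is no reason to extend the culture period, and the result says nothing about concentrations that were not tested.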